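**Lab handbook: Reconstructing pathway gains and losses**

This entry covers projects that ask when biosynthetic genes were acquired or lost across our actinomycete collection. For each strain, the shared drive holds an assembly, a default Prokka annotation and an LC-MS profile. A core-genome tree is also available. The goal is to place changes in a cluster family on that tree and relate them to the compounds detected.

1. **Call the genes from unannotated assemblies.** This is the decisive step. Run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir strain_out strain.fna`. Our stored annotations exclude coding sequences overlapping predicted RNAs, even weakly supported tRNAs on the other strand. antiSMASH will not repeat gene finding on annotated records, so each exclusion could become a fictitious evolutionary loss.

2. **Reprocess reference clusters from DNA where available.** Deposited annotations may carry the same omissions and distort ancestral states. Preserve their curated names and functions.

3. **Build the matrix from protein similarity and gene order.** Transfer Prokka locus tags afterwards by coordinates and strand, so that entries remain traceable. Flag genes called by only one route.

4. **Challenge every zero.** Search with tblastn, which does not depend on annotation, and view the interval between the flanking genes. A lone tRNA in a gene-length gap calls for reading Prokka's log for exclusions or rerunning with `--cdsrnaolap`. Evidence on the frequency of this error is thin, so do not assume a rate.

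5. **Assess competing calls.** Favour the protein gene if its frame is full length and close homologues occupy the same position. Doubt the tRNA if it sits antisense inside that frame, has mismatched stems and has more typical counterparts elsewhere in the genome. These observations weigh against it without disproving it.

6. **Assign a state.** Choose present, present with an annotation conflict, disrupted, absent or unresolved. Sequence that ends before the expected site is unresolved, because it says nothing about loss.

7. **Only then map changes onto the tree.** Count supported genes with conflicts as present and unresolved entries as missing data. Compare with LC-MS last, because a false loss can fit the chemistry persuasively. Remember that an intact frame does not establish enzyme activity.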